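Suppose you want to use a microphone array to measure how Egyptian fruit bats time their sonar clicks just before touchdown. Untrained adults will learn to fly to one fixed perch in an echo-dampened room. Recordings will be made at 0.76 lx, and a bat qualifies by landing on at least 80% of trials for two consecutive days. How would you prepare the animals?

**1. Will practice under the recording light get them ready?**

No. Although nocturnal and able to echolocate, beginners at 0.76 lx fall short of 80% even with roughly 100 trials.

**2. Where should they begin?**

Begin at 28 lx. Once a bat meets the criterion, add about 90 lit trials, since an immediate switch isn't known to work.

**3. When can recording start?**

Lower the light to 0.76 lx, leave the perch where it is, and retrain. Bats prepared this way requalify quickly. Start recording each one when it does.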